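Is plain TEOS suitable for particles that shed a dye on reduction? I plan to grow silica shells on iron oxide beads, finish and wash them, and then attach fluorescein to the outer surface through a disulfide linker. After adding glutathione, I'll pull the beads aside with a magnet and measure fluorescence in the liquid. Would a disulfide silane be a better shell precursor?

Fluorescence appears in the liquid once the dye's connection to the bead is cut. Precursor choice matters when that requires breaking the shell: even a little TEOS can keep disulfide silica from dissolving, though this varies among labs and calls for a direct check. Your linker sits outside a finished shell, where glutathione can reach it, so the silica can stay whole. Wash off free dye and compare supernatants with and without glutathione, as you would for any release assay. Go ahead with ordinary TEOS.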